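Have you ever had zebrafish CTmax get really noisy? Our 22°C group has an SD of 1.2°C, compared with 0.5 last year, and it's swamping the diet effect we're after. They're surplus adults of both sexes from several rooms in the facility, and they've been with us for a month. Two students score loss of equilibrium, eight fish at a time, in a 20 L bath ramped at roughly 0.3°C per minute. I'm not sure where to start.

My best bet is that the fish themselves are more variable, since surplus stock mixes strains, ages and rearing histories, which a month of acclimation won't erase. Check scoring first, though, because it's cheapest to fix. Plot your existing values by source room, sex, scorer and run.

1. If rooms or sexes differ, balance them across diets and include them in the model, along with mass. Next time, use one strain and age cohort, and exclude thin or bent fish.

2. If scorers differ, have both independently score the same videos, blind to diet. Agree on one endpoint, such as failure to stay upright for two seconds, and drop to four fish if endpoints come too quickly to follow.

3. If whole runs differ, log the actual ramp, which often slows as the bath warms. Standardise water volume, starting temperature and time of day, and fast fish for 24 hours.

4. If scatter remains within runs, check for hot spots with a calibrated probe in a fishless bath near 38°C. Add circulation and aeration until positions agree within about 0.1°C.

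If nothing stands out, test about 16 fish from one stock with one scorer. An SD near 0.5 clears the bath. Put both diets in every run so that daily variation cancels, and keep home tank as a random effect.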